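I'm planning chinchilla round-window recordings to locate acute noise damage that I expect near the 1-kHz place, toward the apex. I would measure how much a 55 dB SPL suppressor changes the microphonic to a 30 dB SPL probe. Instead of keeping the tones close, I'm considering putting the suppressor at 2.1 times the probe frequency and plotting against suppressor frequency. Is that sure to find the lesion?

A round-window electrode sums hair-cell currents as vectors, and subtraction reveals only what the suppressor changed. With the tones close together, that residual is small, perhaps because currents at the probe's peak cancel, so it can sink into noise even in healthy ears. Your spacing gains about 10 dB with a 4-kHz probe, and your choice of axis avoids misplacing damage by about an octave.

But no, it isn't sure to work here. It locates acute mid-frequency trauma in chinchillas and isn't established for more apical damage.

To check feasibility, put the suppressor at 1 kHz and the probe at about 476 Hz, using separate speakers. In two or three healthy ears, try this and close spacing at several neighboring targets. Repeat each condition, take half the difference as noise, and look for residuals more than 6 dB above it. If neither spacing passes, improve the electrode or averaging. Even a clear signal won't prove localization, so use a spacing that passes and confirm the lesion's position independently, for example by histology.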